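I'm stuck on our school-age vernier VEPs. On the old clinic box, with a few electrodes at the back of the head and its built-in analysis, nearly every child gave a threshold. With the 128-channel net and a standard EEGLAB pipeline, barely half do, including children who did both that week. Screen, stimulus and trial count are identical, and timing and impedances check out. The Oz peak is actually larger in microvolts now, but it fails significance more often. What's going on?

My best bet is that you've changed the reference, and gained more noise than signal. Clinic systems often record Oz against a nearby electrode, cancelling the alpha and other background activity that both share. Nets usually use a vertex or average reference, which can preserve more response but admit much more noise. Significance depends on their ratio, so a bigger peak can fail more often.

Look up the box's montage and rebuild it from your existing net data, for example Oz minus O1 and Oz minus O2. Also try an approximate Laplacian: Oz minus the mean of your net's equivalents of Oz, O1, O2, POz and Iz. Repair bad channels first, since each weighs heavily in a small reference. In the children who did both, compare response amplitude and neighbouring-frequency noise under each reference. If the peak shrinks but thresholds return and agree between runs, you have your answer. Check whether the box accepted the best of several channels too, since vernier responses can be stronger beside Oz. The Laplacian may not help a broad or lateral response, so look for a compact Oz peak on an average-referenced map before adopting it.

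If that doesn't close the gap, the next suspect is the analysis. Assuming this is a steady-state sweep, match the box's epoch length, harmonic, significance test and threshold rule. Use whole stimulus cycles, and average waveforms or complex Fourier coefficients across trials. Averaging amplitude spectra retains noise, which also produces a taller but less convincing peak. For alignment/misalignment stimuli, the vernier-specific response is in the odd harmonics, chiefly the first. If the box exports raw data, running them through your pipeline separates analysis from recording problems.

Third, count the trials that survive cleaning. Rejecting an epoch whenever any of 128 channels misbehaves is costly in fidgety children, so reject short segments using only the channels you analyse, including those in the reference. Try it without ICA or ASR as well, and inspect the lowest electrodes for neck muscle activity.

Once you've matched the box, reliable components analysis can put the extra channels to use and often improves signal-to-noise. Fit its weights on separate trials or other children to avoid inflating significance. Until the paired thresholds agree, keep using the box for clinical decisions, since its norms won't automatically transfer.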